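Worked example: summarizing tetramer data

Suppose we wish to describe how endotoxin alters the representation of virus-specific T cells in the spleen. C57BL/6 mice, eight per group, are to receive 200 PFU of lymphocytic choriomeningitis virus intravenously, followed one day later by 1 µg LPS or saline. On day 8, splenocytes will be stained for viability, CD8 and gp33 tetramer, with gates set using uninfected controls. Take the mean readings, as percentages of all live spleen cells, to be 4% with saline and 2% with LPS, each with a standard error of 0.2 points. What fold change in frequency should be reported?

The quantity sought is the representation of gp33-specific CD8 T cells among live splenocytes, and both groups are measured on that basis. One possible concern is that LPS changes spleen cellularity: a doubling of total cells would halve the percentage with no loss of specific cells. Some change in cellularity is plausible, and it would matter for a claim about absolute numbers or impaired expansion, which would require total spleen counts. It cannot invalidate a statement about frequency, however, because the frequency has fallen whichever population changed.

The ratio of means is 2% divided by 4%, or 0.50. The relative standard errors are 10% for LPS and 5% for saline. For independent groups, these combine in quadrature to about 11%, giving a standard error of approximately 0.056 on the ratio. Working on the logarithmic scale with a t multiplier of about 2.2 gives an approximate 95% confidence interval of 0.39 to 0.64.

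The result should be reported as a fold change of 0.50 with LPS relative to saline (95% confidence interval roughly 0.4 to 0.65), meaning a twofold reduction in the frequency of gp33-specific CD8 T cells among live splenocytes on day 8.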